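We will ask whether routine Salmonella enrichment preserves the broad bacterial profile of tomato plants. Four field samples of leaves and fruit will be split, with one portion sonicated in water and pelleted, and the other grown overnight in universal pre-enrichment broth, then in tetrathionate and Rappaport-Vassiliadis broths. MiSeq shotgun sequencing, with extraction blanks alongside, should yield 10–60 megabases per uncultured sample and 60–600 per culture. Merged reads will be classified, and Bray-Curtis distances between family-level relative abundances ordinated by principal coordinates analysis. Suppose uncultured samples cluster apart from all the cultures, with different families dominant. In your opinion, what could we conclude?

Let's start with the roughly tenfold difference in depth, since shallow sampling can inflate distances. Ten megabases gives us roughly 40,000 merged reads. Even if only 5% are classified as bacterial, we have 2,000, enough to place a family at 20% abundance within about two percentage points. We would miss rare families, but Bray-Curtis on relative abundances is driven by the common ones. To swap the dominant families consistently, we would need errors of tens of points. Subsampling to equal bacterial read counts should leave the separation intact.

Next, shotgun profiling works most easily on material rich in bacterial DNA, such as stool or cultures. Our plant wash may contain few bacteria alongside tomato DNA and reagent contaminants. These would have to dominate the supposedly bacterial reads to create the pattern. Pelleting a wash limits the plant contribution, we can exclude plant and organelle reads, and our blanks will show whether the leading families came from reagents.

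Meanwhile, we have a strong reason to expect a real shift. Overnight broth favours fast growers, and tetrathionate and Rappaport-Vassiliadis are designed to suppress much of the remaining flora.

We could therefore conclude that enrichment does not preserve the broad bacterial profile recovered by washing these plants. It changes which families dominate, probably towards Enterobacteriaceae and other fast growers, so the cultures cannot stand in for the original surface community. We could not conclude that undetected families were absent, or that Salmonella itself was present.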